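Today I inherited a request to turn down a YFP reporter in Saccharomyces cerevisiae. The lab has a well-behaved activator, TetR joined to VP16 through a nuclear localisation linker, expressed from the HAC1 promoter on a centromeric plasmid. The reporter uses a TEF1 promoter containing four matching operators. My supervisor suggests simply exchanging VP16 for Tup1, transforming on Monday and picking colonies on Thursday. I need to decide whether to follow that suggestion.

Short binding sites occur by chance throughout a genome, whereas long ones almost never do. That is probably why Zif268, which reads nine bases, can be harmless in an activator yet cripple growth when fused to Tup1. If our plasmid used Zif268, I would change the binding domain. Ours already uses TetR, whose operator spans 19 bases, and TetR–Tup1 represses well with normal colony growth. The simple exchange is right. I will swap VP16 for Tup1, transform on Monday, pick on Thursday, and compare YFP with the same reporter lacking repressor.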